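Take a binding site out of its surroundings, and you may remove the very support that lets it be recognised.

You see this with EWS/FLI, a cancer protein that switches genes on. A mutant can barely respond to a short DNA repeat alone, yet work well when the repeat sits in its own promoter, possibly with help from neighbouring factors.

You see it too with antibodies against a sugar site on HIV. They can neutralise the virus while largely escaping capture by its isolated envelope subunit, perhaps because assembly or sugar composition differs.

Either simplified test rejects something real.

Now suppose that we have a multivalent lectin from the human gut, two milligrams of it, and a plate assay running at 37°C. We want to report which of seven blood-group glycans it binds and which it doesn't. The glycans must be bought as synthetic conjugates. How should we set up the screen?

Whichever conjugate we buy becomes our isolated repeat or subunit, and could make the lectin's range look too narrow. There's no intact version in the catalogue, and a glycan can bind on one carrier but not another, possibly for reasons of access.

So order all seven on both polyacrylamide and human serum albumin, with glycan-free controls. Coat at about 10 µg/ml and verify it, remembering that this proves only presence. Titrate at 4°C and 37°C, and check phenotyped saliva. Accept specific, reproducible binding on either carrier, and report a negative only when all these tests agree.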